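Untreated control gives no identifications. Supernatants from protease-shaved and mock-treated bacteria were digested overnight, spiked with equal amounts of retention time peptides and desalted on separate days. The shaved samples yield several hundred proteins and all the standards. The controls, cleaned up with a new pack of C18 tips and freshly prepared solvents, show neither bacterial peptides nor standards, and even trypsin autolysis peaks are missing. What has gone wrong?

The control desalting almost certainly failed. Low biological yield cannot explain losing both the spiked standards and the trypsin peptides.

1. The new solvents may be wrong or swapped. Remake them, loading and washing in 0.1% TFA and eluting in 60% acetonitrile with 0.1% TFA. Confirm that samples are below pH 3.
2. The tips may have been poorly wetted or defective. Condition with acetonitrile, equilibrate and keep them wet.
3. The injections may have failed, so check vials for bubbles and inject standards directly.

To separate these, desalt a standard digest using old and new tips with old and new solvents. Recover any saved flow-through and washes by drying, acidifying and desalting again. Otherwise, repeat the experiment with both groups processed together, because these blank controls cannot support a surface enrichment claim.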